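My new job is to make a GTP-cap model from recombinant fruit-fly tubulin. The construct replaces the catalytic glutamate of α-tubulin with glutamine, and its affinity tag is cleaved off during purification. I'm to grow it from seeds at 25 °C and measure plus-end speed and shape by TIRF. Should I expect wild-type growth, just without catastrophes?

Tag interference would be most people's first thought, but the tag will be gone. The substitution stays, though, and will be copied thousands of times along each filament. An ordered array can turn a barely perceptible distortion into a substantial one when all its members share it.

Human α1B/βIII with this substitution grows about 1.6 times too fast and curves, probably for that reason. For fly tubulin I can only suspect the same, but I'd risk describing a mutant's habits as features of the insect cap.

I therefore can't accept the glutamine mutant alone on the strength of its chemistry. I'll also prepare the asparagine version and matching wild type. The human recipe, 20% Q with 80% N, is only a starting point, so I'll compare both pure mutants and closely spaced blends from 5% to 30% Q at fixed total tubulin. A usable ratio should give straight growth at wild-type speed. Before adopting it, I'll check that nucleation, stiffness and protofilament number also match fly wild type.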